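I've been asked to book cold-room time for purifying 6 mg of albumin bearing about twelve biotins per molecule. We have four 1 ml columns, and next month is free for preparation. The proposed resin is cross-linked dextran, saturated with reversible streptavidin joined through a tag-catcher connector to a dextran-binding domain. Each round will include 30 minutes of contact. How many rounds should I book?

What catches my eye is how much scaffolding accompanies each binder, when I have so little room. Anchors and connectors probably take up surface, so "saturated" may describe a bead with rather few binders on it, however nicely they face outwards.

With both a connector and a binding domain, I should expect only about 3 nmol of tetramer per ml. Allowing 1.5 albumins each gives 0.3 mg/ml. At 80% loading, my four columns would handle under 1 mg per round. If I assumed that oriented resin must be at least as good as conventional resin and booked two rounds, I would either lose most of the albumin or need about five more.

Columns are my constraint, so I'll rank by density times targets per ligand. Even without the connector, the fusion reaches only about half the capacity of amine-coupled agarose, where 15 nmol/ml at one albumin each gives 1 mg/ml. I'll couple at 1 mg of streptavidin per ml and overload one column to check binding and recovery. If that agrees, I'll book two rounds at 0.75 mg per column.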